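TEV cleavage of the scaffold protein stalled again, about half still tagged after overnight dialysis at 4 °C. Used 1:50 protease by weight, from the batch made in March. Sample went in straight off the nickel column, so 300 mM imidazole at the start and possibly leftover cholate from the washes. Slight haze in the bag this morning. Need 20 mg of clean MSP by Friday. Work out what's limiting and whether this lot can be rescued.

This lot is probably rescuable. The likeliest limit is too little active TEV, from age or precipitation in high imidazole. Residual cholate comes next.

Spin out the haze and run pellet and supernatant on a gel with a TEV-only lane, since TEV and MSP can run close together. Dialyse into fresh 20 mM Tris pH 8, 100 mM NaCl, 0.5 mM EDTA and 1 mM DTT. Meanwhile, test March and newer TEV on desalted aliquots for two hours. If both stall, try Bio-Beads for cholate.

Add the better protease at 1:20 for four hours at room temperature, then overnight cold. Remove EDTA and DTT, pass over nickel in 20 mM imidazole and collect the flow-through. If you have over 50 mg total, the half already cleaved may cover Friday.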